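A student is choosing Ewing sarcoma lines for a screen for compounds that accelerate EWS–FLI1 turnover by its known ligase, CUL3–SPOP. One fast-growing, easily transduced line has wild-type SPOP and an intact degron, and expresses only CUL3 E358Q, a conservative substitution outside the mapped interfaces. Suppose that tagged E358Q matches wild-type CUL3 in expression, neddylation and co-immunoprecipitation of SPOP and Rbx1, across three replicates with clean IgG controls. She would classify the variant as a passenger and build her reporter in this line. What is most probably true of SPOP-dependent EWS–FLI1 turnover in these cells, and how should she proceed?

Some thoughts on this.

Wild-type SPOP and an intact degron remove the obvious escape routes. Normal expression, neddylation and Rbx1 binding also make a misfolded cullin unlikely, and the replicates and IgG controls argue against nonspecific recovery. So I accept that E358Q can assemble a ligase.

But her screen needs that ligase to work repeatedly inside a cell. It must engage substrate, position it for ubiquitin transfer, build a chain and start again, while exchanging adaptors with the rest of the CUL3 pool. None of her measurements follows that cycle, and partners can even reassociate in the lysate during immunoprecipitation. Glutamate to glutamine preserves size but removes a charge, which could alter scaffold movement or an unmapped contact while leaving all those readouts normal.

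For a random substitution I would still lean towards harmlessness. Here, though, the line expresses only the variant, suggesting that the normal allele was lost or silenced and leaving nothing to cover a defect. These cells also depend on the very protein this ligase destroys, so the tumour could have benefited from weakening it. Allele loss can be incidental, and fast growth proves nothing, but this background makes me distrust the passenger label. A defective ligase would be costly too, because the compounds she wants could all score as inactive.

My working expectation, held with only modest confidence, is that SPOP-dependent turnover is reduced despite normal assembly. Before building the reporter, she should deplete endogenous CUL3, restore wild type or E358Q at matched levels, and compare endogenous EWS–FLI1 half-life with and without SPOP knockdown. If both support the same clear SPOP-dependent decay, she can use this line. Otherwise, she should build in a line with wild-type CUL3 and demonstrable turnover.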